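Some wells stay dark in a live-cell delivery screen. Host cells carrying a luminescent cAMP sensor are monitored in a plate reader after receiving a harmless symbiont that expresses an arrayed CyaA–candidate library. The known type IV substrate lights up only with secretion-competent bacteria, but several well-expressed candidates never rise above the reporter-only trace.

Mark those wells inconclusive and add a matching candidate–CyaA library. Type IV signals usually occupy the C-terminus, yet some substrates enter cells efficiently only when tagged there. Neither expression nor a shared domain identifies them, and changing the detector cannot repair blocked delivery. Run both orientations under the same promoter in wild type and a secretion mutant, scoring each separately. A reproducible, secretion-dependent rise above background from either counts. Report "translocation not detected" only when both expressed versions fail with working controls. How often reversal helps is unknown, so check each candidate.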